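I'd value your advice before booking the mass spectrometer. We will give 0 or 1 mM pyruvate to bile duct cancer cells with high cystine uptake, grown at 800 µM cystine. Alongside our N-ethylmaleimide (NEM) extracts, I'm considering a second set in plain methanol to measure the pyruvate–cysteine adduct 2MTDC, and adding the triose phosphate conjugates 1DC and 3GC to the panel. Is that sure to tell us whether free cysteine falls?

Extract parallel wells with and without NEM, because that step matters most. In these cells pyruvate raises 2MTDC, which NEM extraction depletes, and lowers 1DC and 3GC, while Cys–NEM does not fall. Measuring only Cys–NEM misses all of this.

But no, it isn't sure to settle your question. Plain methanol cannot quantify cysteine, and the conjugates aren't validated measures of its free pool. Pyruvate probably lowers free cysteine, but it might drain triose phosphates instead. Since matching pyruvate would remove your treatment, proceed as follows.

1. Save spent medium. Extract one set in 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7, for Cys–NEM. Give the other 500 µL of plain 80% methanol per well.
2. Make relative standards by reacting 2.5 mM 3,3-D2-cysteine separately with 1 mM dihydroxyacetone phosphate for 1DC, or 1 mM glyceraldehyde-3-phosphate for 3GC. Dilute each in ten volumes of the NEM solvent, then dilute the 3GC solution 1:10 in the 1DC solution.
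3. Reserve unspiked plain extract for 2MTDC and triose phosphates. Reconstitute the other dried samples in the standard mix at 40 µL per µL of cell volume.
4. Run LC–MS, confirming peaks by retention time and MS/MS. Either extract serves for the conjugates. Measure them in spent medium too, because they are exported.
5. Take a known amount of cysteine, pre-reacted with excess pyruvate, through both solvents. Use it to estimate NEM-labile 2MTDC as a share of Cys–NEM at each pyruvate level.

Report Cys–NEM as chemically available cysteine in every case. If the bound share is small, keep your usual assay. If it is substantial and differs between conditions, report 2MTDC separately, and offer the conjugates as supporting evidence only when triose phosphates and export hold steady.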